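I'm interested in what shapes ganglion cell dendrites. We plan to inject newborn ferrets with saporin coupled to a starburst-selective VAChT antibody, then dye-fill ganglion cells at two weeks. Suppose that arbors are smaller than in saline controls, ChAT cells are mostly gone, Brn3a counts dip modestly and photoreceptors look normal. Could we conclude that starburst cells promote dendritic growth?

That argument works by elimination, so it is only as good as your list of what else died. An antibody's staining pattern can't complete the list, because death depends on how living cells handle the conjugate.

You have omitted horizontal cells, which this treatment can deplete as severely as its target in ferret kits, with exactly the reassuring histology you describe. The evidence is sparse and the mechanism unknown. So far, you could conclude only that the treatment reduces arbor size.

To go further, examine all layers in vertical sections at the age of filling, with eccentricity matched. Add calretinin to ChAT and Brn3a, count horizontal cells as their own class, and compare percentage losses across classes. Check any unexpected drop with calbindin. If horizontal cells are substantially reduced, you will need a separate, more selective manipulation before assigning the dendritic effect to starburst cells.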